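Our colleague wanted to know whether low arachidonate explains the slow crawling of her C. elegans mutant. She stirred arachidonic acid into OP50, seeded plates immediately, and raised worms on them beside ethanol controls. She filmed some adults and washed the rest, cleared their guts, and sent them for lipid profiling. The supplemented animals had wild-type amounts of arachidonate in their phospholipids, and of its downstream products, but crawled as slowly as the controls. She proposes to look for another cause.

Unchanged behavior after feeding arises either because the lipid never reached the tissues or because restoring it is not enough. The first is a real risk when a free fatty acid is stirred into bacteria at seeding and uptake is unknown, and it calls for a repeat with the methyl ester. Her washed worms, however, had normal levels of arachidonate and its products, so delivery succeeded. Her reading stands. She should report that restoring arachidonate did not correct crawling under these conditions and move on to other candidates.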